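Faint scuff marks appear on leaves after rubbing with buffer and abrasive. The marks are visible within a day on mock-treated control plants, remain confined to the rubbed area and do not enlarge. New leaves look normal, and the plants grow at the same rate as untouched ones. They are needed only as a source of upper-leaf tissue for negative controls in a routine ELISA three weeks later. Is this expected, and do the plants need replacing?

Yes, this is expected, and the plants do not need replacing. The abrasive makes tiny wounds in the leaf surface, which show as scuffing within a day. Infection would normally take several days to show, and marks that stay put on plants with healthy new growth are just rubbing injury.

Sample the upper leaves at three weeks as planned. Keep the plants from touching inoculated ones, and harvest and grind them first, with fresh gloves and clean tools, to avoid carryover into the negatives. Next time, lighter pressure and a water rinse straight after rubbing will reduce the marking.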